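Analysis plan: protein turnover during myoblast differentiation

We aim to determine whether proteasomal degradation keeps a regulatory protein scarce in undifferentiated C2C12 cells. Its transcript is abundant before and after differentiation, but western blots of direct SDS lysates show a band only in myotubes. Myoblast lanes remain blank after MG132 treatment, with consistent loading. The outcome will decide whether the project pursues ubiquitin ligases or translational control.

The MG132 result will remain uninterpreted until recovery has been tested. SDS lysis can underreport a target despite consistent loading, and accumulation below the detection limit would be invisible.

Equal pellets of each cell state will be lysed in 4% SDS sample buffer with or without 300 mM NaCl, using matched volumes, sonication and heating. We will load equal cell equivalents on a shared blot and divide each whole, unsaturated band by its loading control. Because salt has only qualitative support from one protein, adoption will require a reproducible gain here. Knockdown will establish band identity.

If salt helps, all subsequent lysates will contain it. Provided that myoblast protein remains low relative to mRNA, we will repeat proteasome inhibition and perform a cycloheximide chase, with MYC as a short-lived control and sampling completed before cells begin dying.

Rapid decay and accumulation with MG132 will favor degradation. Scarce, stable protein that fails to accumulate will favor reduced translation, without measuring synthesis directly. If neither buffer yields a myoblast band, we will report it as undetectable and leave turnover unresolved.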